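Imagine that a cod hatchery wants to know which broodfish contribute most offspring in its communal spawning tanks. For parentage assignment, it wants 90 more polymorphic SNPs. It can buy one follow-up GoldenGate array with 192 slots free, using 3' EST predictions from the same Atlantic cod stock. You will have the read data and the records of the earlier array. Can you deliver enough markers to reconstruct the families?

That depends on which contigs get the slots. Begin with candidates backed by at least four reads, with a minor allele frequency over 25%, and then look up each contig's record.

Untried contigs give you a marker about half the time. So do contigs whose assay failed, when you choose another SNP. Contigs that were monomorphic give you about a third. Perhaps misleading reads are shared between their sites, or perhaps they are simply shallow. That remains open, but on this kind of cod array the average ranking holds regardless.

Now do the arithmetic. Fill all 192 slots from untried and failed contigs and you expect about 96 markers, which clears the target narrowly. Treat every retry as equivalent, let monomorphic contigs take half the slots, and you expect 48 plus 32, or 80. Your parentage analysis is then likely to be short of markers before you sample a single larva.

Parentage requires no particular gene. So fill those slots from untried and failed contigs alike, and reach for monomorphic ones only when the others run out.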